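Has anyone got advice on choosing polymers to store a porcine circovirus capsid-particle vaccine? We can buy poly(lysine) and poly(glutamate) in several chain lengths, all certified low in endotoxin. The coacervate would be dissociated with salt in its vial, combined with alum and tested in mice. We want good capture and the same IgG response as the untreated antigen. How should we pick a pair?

Endotoxin is the customary worry with injected polymers, but your grade deals with that. More relevant is that nothing leaves the vial before dosing. Tight binding is useful during capture, but a binder that stays around can obstruct the cargo when it has work to do.

Your chains could remain on antibody epitopes or compete for the adjuvant. Ranking them by capture alone might therefore select a poor vaccine.

With 400-residue chains and alum, recovered parvovirus elicits less IgG than free virus despite being unheated and fully infectious. Neither mechanism is proven, and circovirus needs its own test, but approach residual polymer as a probable liability rather than a second adjuvant. Include shorter or charge-patterned chains that dissociate more easily, bearing in mind that their benefit is untested. Before optimizing storage, compare each unheated finalist with free antigen at equal antigen and alum doses, and choose by IgG titer against native particles.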